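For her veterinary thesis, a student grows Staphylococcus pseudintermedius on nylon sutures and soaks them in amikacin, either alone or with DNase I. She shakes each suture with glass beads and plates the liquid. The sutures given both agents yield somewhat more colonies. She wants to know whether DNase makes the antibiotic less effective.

Each colony grows from one particle, whether a lone coccus or a cluster that withstood the beads.

**Do more colonies prove more survivors?** No. DNase can split clusters, raising colonies per living cell enough to conceal extra killing.

**Which control is missing?** She needs DNase alone, compared with vehicle. A rise suggests dispersal, although no rise cannot exclude it.

**What would settle her question?** She should inspect the plated liquids microscopically. If clumping differs, she should remove the amikacin, disperse every arm harmlessly until particle sizes match, and compare fresh counts.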